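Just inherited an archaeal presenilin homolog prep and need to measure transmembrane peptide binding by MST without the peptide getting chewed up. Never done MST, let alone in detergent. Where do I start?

Start by making a catalytic aspartate mutant, which prevents cleavage while leaving the substrate site available. For the usual Methanoculleus marisnigri enzyme, use D162A or D220A after checking your construct's numbering. Active-site inhibitors can distort the binding you want to measure.

Your existing prep may also work, since turnover is slow at room temperature. Incubate it with peptide at your highest planned enzyme concentration for the full assay time, then check by LC-MS or Tricine gel. If the peptide survives, go ahead.

1. Check the prep by size exclusion. Keep its established buffer, or try 20 mM HEPES at pH 7.5, 150 mM NaCl and 0.05% DDM.

2. Order peptide with one terminal dye matching your instrument, and a few flanking lysines for solubility. Dilute from DMSO into detergent buffer, aiming for 20 to 50 nM in the assay and under 1% DMSO.

3. Spin both partners at about 20,000 g for ten minutes. Test peptide alone first, looking for symmetrical capillary peaks and smooth traces. Use coated capillaries if it sticks.

4. Make sixteen twofold enzyme dilutions, starting around 20 to 50 µM final. Mix 10 µL of each with 10 µL of peptide and incubate for 20 minutes in the dark.

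5. Measure at 22 to 25 °C and medium MST power, analyzing a consistent early window. Reread later to check equilibration, and run three independent titrations. Bumpy traces suggest aggregation, while initial fluorescence varying beyond about 20% needs investigating before you fit.

6. Control with detergent alone, an unrelated membrane protein and competition by unlabeled peptide.

The main trap is detergent carryover. Spin concentrators also concentrate DDM, and the resulting micelle gradient can mimic binding. Concentrate before size exclusion, then use the peak directly and dilute in column buffer. Report an apparent Kd with the detergent concentration, since extra micelles weaken apparent binding.

If MST stays noisy, try fluorescence anisotropy with the same peptide.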